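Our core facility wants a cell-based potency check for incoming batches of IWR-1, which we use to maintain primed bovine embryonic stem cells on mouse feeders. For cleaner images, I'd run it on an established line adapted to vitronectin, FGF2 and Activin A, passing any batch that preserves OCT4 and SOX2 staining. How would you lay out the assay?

You could end up passing a dead batch, because these feeder-free cells can retain both markers for four to five passages with no IWR-1 at all. Give the inhibitor something to block. The WNT activator CHIR99021 at 3 µM causes marker loss, which active IWR-1 prevents.

Run vehicle, 2.5 µM IWR-1, 3 µM CHIR99021 and the combination for that period. Labs report differing responses to withdrawal, so check your line's growth and staining in the first two. Pass a batch only when CHIR99021 removes the markers and the combination preserves them.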